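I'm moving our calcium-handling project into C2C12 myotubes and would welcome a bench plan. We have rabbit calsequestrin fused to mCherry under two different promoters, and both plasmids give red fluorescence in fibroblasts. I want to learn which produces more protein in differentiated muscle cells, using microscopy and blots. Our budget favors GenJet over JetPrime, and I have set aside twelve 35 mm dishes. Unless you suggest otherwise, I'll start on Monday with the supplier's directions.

Make one major change to those directions: leave the cells attached during transfection. The supplier's route involves trypsinizing them, treating them in suspension and replating. It tends to yield rounded cells and very few myotubes, so both promoters could appear weak. Adding more cells does not solve this.

On Monday evening, seed 300,000 myoblasts per dish. They should be about 95% confluent on Wednesday morning, but go by their appearance.

On Wednesday, prepare 200 µL serum-free DMEM containing 2 µg plasmid and 8 µL GenJet for each dish. Rest it at room temperature for 15 minutes. Take off the growth medium, put 200 µL fresh serum-free DMEM on the monolayer, and dot the complexes across it. The complexes alone would barely cover the cells, which is why the dish gets its own portion.

Give the dishes 20 minutes at 37°C. There is no clear benefit in doubling the exposure or the dose. Then pipette in 2 mL warm growth medium and incubate for another 3.5 hours.

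That afternoon, wash with PBS and start differentiation in 2 mL DMEM plus 2% horse serum, 1 µM insulin and 25 mM HEPES, with 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Change it daily, including the weekend.

The following Wednesday, verify that both groups contain long myotubes. Capture five randomly chosen fields per dish without altering the microscope settings, and score them as fluorescent area times total intensity. Then harvest and see whether the Western blot agrees.

These conditions come from limited work with a myosin fragment, so reserve dishes for earlier and later harvests of calsequestrin, watching for detachment. As a rough budgeting guide, expect about a quarter less protein than optimized JetPrime would give, at a little over a quarter of the reagent cost per unit of protein.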